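A biochemist naturally assumes that an abundant, supposedly permeant reagent reaches the inner face of a membrane transporter. Yet too little may cross, and its effect looks weak until detergent opens the cells.

Likewise, a cell biologist may see no lipid pass between cells separated by a fine-pored insert, although the donors' unfiltered medium delivers it. The insert possibly holds back large carriers. Both tests depend on a journey that may never be completed.

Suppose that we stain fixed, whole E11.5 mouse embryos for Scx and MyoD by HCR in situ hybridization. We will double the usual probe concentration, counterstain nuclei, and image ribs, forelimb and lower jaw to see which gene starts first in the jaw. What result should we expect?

Here too, something must cross an obstacle to register, so failed delivery can pass for absence.

| Part | Transporter | Insert | Embryo |
|---|---|---|---|
| Traveller | Reagent | Lipid carrier | Probe |
| Obstacle | Cell membrane | Pores, possibly | Dense fixed tissue, probably |
| False reading | Weak effect | Contact required | Scx starts later |

Expect Scx in ribs and limb, but only MyoD in the jaw, falsely suggesting that muscle leads tendon. Neither the extra probe nor the positive tissues make that blank trustworthy.

Call onset for both genes on fresh-frozen sections. Cut the unfixed jaw serially at 12–20 µm, fix on the slide, and compare with no-probe controls. Weak Scx is detectable this way at E11.5, so examine younger stages before proposing any order.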